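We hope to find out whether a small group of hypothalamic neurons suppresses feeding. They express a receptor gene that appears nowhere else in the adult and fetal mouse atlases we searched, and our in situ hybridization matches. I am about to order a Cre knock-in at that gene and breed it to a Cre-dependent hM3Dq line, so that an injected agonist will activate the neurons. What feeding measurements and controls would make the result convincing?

Hold the order until you have traced the receptor gene through early embryo transcriptomes. Inspect every stage individually, from oocyte and zygote through the cleavages, morula and blastocyst to implantation and shortly beyond. One brief burst of Cre could leave hM3Dq permanently enabled throughout the body, and reduced eating might then reflect effects on the gut or other circuits.

Your atlases start too late to exclude this, and a direct reporter examined in adults would miss it too. BCMA (Tnfrsf17), for instance, marks only antibody-secreting cells in adult mice, but it flickers on in 4- to 8-cell embryos, and constitutive BCMA-Cre labels every tissue.

If you find early transcripts, treat them as a warning, since nobody knows what level guarantees recombination. I would then choose CreERT2, induce in adulthood and include uninduced animals.

Either way, survey brain, gut and blood in a first reporter litter against Cre-negative reporter littermates. Once targeting is confirmed, measure food intake after agonist and vehicle in counterbalanced order, giving both to Cre-negative mice as well.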